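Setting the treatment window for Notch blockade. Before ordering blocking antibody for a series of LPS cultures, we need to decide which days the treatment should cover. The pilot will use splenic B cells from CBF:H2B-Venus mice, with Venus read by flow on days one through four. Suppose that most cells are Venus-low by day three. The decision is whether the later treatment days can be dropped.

1. Load a division dye before plating, because H2B-Venus roughly halves per division without new synthesis.
2. Stain CD138, B220 and viability daily, and compare days at matched division and stage. More differentiated cells are more often dim even within one generation, so pooled fluorescence cannot date the end of signaling.
3. Measure the Notch target Hes1 in dim and bright fractions. About half of fresh marginal zone B cells are dim despite high Hes1.
4. Keep in the treatment window every day on which either fraction remains Hes1-high.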